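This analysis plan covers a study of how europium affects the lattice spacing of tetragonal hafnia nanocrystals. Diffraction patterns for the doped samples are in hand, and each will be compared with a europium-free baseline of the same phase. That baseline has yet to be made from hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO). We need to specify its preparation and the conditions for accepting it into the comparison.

An undoped sample's diffraction pattern reflects the conditions under which its crystals formed. Gradually heating these reagents to 340 °C yields monoclinic rods, probably through early nucleation, and would invalidate our baseline. We will therefore premix the solids, 2 mmol each, and add them at once to 10 g of stirred, degassed TOPO already at 340 °C, under argon in a shielded hood setup. If matching the doped samples requires slightly smaller particles, we will add at 390 °C, which preserves the tetragonal phase. We will accept only batches whose patterns are consistent with that phase.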